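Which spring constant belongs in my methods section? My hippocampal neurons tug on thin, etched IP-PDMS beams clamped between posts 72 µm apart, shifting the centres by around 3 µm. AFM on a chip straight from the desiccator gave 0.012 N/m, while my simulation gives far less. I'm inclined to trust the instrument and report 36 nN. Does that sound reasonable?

Your deflections arose underwater, where these beams can be about sixfold softer than when dry. Immersion itself does that; heat and a couple of days in medium add little. Report 6 nN provisionally, since that factor rests on one design. Then repeat the lateral midspan AFM measurement in medium, covering your deflection range, and multiply that stiffness by displacement. Don't substitute the simulation or borrow its stiffening correction. Even submerged beams can be three to eight times stiffer than models lacking prestress suggest.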